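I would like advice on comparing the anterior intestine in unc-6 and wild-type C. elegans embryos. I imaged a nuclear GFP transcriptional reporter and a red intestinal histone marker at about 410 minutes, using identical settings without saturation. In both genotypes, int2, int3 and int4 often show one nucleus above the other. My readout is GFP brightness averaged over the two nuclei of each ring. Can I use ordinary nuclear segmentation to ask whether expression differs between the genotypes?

Draw your nuclear masks from the red histone channel, so that nuclei with weak GFP are measured as reliably as bright ones. Ordinary nuclear segmentation suits this question.

The stacked nuclei would be a concern if you took them as evidence that a ring had rotated, or used them to decide which cell began on the right. In unc-6 embryos, nuclei often look dorsal and ventral although the cells remain left and right. Those questions require membrane boundaries and tracking. You average both nuclei of a ring, so the same two cells contribute whether or not they have turned.

Identify the rings by counting back from the four nuclei of int1, and flag any embryo whose pairs are unclear. Measure mean GFP within each mask, subtract local background and average the pair. Compare embryos of similar stage and mounting orientation, since signal weakens with depth. Finally, compare genotypes ring by ring, treating the embryo as the unit of observation. Your existing two channels provide everything this needs.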